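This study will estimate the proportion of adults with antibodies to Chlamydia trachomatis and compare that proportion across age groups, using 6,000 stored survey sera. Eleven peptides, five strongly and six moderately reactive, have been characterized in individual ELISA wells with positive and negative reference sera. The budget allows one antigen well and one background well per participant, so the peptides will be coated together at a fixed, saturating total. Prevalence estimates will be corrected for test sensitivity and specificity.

We will measure sensitivity on the final mixture itself before correcting any prevalence. Separate-well sensitivity would probably be too high, making prevalence too low. Mixed peptides typically yield less signal than a serum's best peptide, even in antigen excess, probably through loss of two-armed binding. Moderate peptides suffer most. Laboratories disagree about small mixtures, so every candidate will be checked locally.

1. We will begin with the five strong peptides, each at one fifth of the total.
2. Mixtures and individual peptides will be run on the same reference sera with identical reagents and background subtraction. Each mixture's cutoff will come from negatives.
3. We will divide each serum's mixed signal by its best individual signal, summarizing weak reactors separately.
4. Moderate peptides will enter only if they produce a net gain in positives at matched specificity.
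5. Independent sera will establish sensitivity and specificity, alongside separate wells and the best single peptide.

Corrected prevalence will equal (positive fraction + specificity − 1)/(sensitivity + specificity − 1). Because waned responses may be lost preferentially, age comparisons will be repeated with sensitivity allowed to differ by age.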